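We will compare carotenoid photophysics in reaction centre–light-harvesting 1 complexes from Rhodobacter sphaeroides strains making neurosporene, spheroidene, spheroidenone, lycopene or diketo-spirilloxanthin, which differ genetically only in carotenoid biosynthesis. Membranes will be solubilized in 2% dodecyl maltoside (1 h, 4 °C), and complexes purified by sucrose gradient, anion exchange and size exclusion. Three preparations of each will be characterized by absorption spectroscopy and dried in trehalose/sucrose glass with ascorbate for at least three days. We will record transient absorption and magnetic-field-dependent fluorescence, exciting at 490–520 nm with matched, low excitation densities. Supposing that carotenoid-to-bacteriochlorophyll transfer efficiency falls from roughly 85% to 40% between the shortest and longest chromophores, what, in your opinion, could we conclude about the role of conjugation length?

You could reasonably conclude that longer conjugation makes carotenoids poorer energy donors in this complex, provided the intermediate pigments follow the trend and the three preparations agree.

The direction makes physical sense. As conjugation extends from nine double bonds in neurosporene to thirteen plus two carbonyls in diketo-spirilloxanthin, the S1 state drops too low to donate efficiently to bacteriochlorophyll Qy. Its intrinsic lifetime also shrinks from roughly 20 ps to about 1 ps, leaving transfer increasingly reliant on S2.

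Could altered pigment packing explain the fall instead? It would have to weaken coupling substantially and progressively across the series. These carotenoids bind the same polypeptides, and your purification and Qy spectra would expose serious misassembly. A shift in the monomer-to-dimer ratio would matter little to transfer between neighbouring pigments. Structure is therefore an unlikely explanation for a twofold drop.

Neurosporene, spheroidene and lycopene provide the most direct length comparison, with the keto pigments placed by effective conjugation length. Transient absorption should identify which transfer route is lost, while the field dependence tests for a triplet-pair contribution.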